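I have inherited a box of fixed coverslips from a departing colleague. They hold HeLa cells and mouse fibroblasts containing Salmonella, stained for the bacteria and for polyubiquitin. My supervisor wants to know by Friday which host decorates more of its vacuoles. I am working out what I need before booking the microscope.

Cytosol contains polyubiquitin too, so a bright cell could hide rings from me. Intact scoring usually works for Legionella, with around 55–80% of wild-type vacuoles positive in mouse marrow macrophages and U937. Labs disagree on U937 masking, and Kc167 masking is unconfirmed, so I must check my own cells.

I'll start intact, with equivalents of the wild-type positive and dotA negative in each host. If they separate, I'll count. If cytosol drowns the positive, I'll need fresh cultures of both, to stain vacuoles isolated from postnuclear supernatants.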